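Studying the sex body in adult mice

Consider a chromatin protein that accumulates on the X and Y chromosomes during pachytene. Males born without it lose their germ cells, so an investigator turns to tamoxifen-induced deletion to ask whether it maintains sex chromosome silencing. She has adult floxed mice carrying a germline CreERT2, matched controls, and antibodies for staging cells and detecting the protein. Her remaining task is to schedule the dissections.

A single harvest weeks later could wrongly suggest that deletion was inefficient and silencing unaffected. Protein loss can take only days and requires no division. When deficient spermatocytes then die without replacement, their share peaks early and declines, leaving mainly unrecombined cells.

The investigator should instead examine testes on the final injection day and on alternate days for about a week, recording pachytene cells per tubule and the proportion lacking protein. She should adopt the first day that combines majority depletion with nearly normal numbers. Holding out for complete depletion risks losing the cells she needs.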